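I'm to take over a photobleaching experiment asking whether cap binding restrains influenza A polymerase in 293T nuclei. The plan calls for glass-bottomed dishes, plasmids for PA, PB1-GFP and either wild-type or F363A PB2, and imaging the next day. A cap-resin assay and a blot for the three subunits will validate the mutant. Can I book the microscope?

Everything hangs on one change breaking only one contact. But the same piece of a molecule can serve several. Mutating a bacterial small RNA can break its pairing at two sites on a messenger, so that repairing just one fails to restore control.

There the overlooked contact hides a real effect, whereas mine could manufacture one. F363A makes normal trimers but loses most of its hold on host RNA polymerase II (Pol II), probably one reason it moves about fourfold faster. It could pass both my checks, and I'd declare caps the brake.

So first I'll purify complexes through PB1 and compare endogenous serine-5-phosphorylated Pol II per complex, across replicates. I'll also add F404A, which keeps Pol II and moves like wild type. Labs disagree on whether it really loses cap-dependent activity, so I need a direct binding assay and a transcription reporter on my own construct. Only if both activities are gone will I read normal mobility as evidence that cap binding matters little.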